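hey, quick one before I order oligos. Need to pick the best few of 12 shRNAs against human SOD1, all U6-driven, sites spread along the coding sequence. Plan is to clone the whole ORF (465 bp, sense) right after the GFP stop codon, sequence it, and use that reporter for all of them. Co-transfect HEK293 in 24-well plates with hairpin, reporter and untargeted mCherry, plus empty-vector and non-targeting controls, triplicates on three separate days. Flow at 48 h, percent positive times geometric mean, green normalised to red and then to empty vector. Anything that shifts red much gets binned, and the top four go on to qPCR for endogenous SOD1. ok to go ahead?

The main way this could fool you is if a hairpin silences the reporter well but does little to native SOD1. Your target sequence sits in an untranslated region, with different flanking RNA and no ribosomes passing through, so site accessibility could differ. Empty-vector and non-targeting controls would not show that. Still, the whole ORF preserves much of the local sequence context, all twelve sites are present in the right orientation, and four candidates go on to endogenous qPCR. You might misorder close competitors, but you are unlikely to end up trusting a dud.

I also considered whether the insert itself could upset the reporter. Because it follows the GFP stop codon, you should make no SOD1 fusion protein to aggregate or alter fluorescence. Nonsense-mediated decay would mainly be a concern with a spliced intron downstream of that stop, and the ORF brings none. Any modest effect of the longer UTR is shared by every well. Cleavage there should still destabilise the whole transcript and reduce GFP.

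On the readout, GFP is long-lived, but co-transfection means there is no pre-existing pool to clear, so 48 hours is reasonable. Strong knockdown pushes cells below the positive gate, which would make the geometric mean alone understate silencing. Multiplying by percent positive largely compensates, well enough for ranking. Toxicity or promoter competition could distort the green-to-red ratio, but you already discard hairpins that move red substantially. Finally, abundant U6 expression could bunch the best hairpins near maximal knockdown, which matters little when you want a shortlist.

Go ahead and order as planned. I'm fairly confident this will enrich for effective hairpins, and the main residual risk, a mismatch between reporter and native transcript, is what your qPCR step tests.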